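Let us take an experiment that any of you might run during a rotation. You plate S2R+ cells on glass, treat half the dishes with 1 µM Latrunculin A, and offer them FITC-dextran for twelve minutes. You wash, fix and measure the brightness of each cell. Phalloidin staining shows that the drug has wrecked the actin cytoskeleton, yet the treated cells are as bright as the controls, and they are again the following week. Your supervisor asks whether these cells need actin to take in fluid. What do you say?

You say that you cannot tell yet. Picture a sink with the tap running and the drain open. Turn down the tap, partly block the drain, and the water level may look just the same. These cells have a wide drain: expect them to lose something like 40% of their dextran in five minutes. Latrunculin cuts entry by more than half, but it also obstructs exit, so the treated cells catch up. Your phalloidin stain cannot reveal that.

We can write the content as F(t) = (J/k)(1 − exp(−kt)), with J for entry rate and k for the efflux rate constant. Suppose k is 0.2 per minute. A drug that halves entry and stops exit then matches the control at about 1.6/k, or eight minutes. To read entry within about 10%, you must stop before 0.2/k, which is one minute.

So your most important change is a one-minute pulse. Use 1–2 mg/mL dextran and time each dish on its own. Is it too dim? Add dye or improve the detection, but leave the clock alone. Then run three, five and ten minutes too, keeping drug exposure at thirty minutes in total, counting the pulse.

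Next, watch the drain directly. Load untreated cells for about two hours, wash, and chase without dextran in drug or vehicle. Take plenty of samples in the first five minutes. Give all fixed cells 30 mM ammonium chloride, since FITC dims in acid and that looks like loss. The initial fraction lost per minute is your k, and you shorten the pulse if k demands it. Long loading can make early recycling look too slow, so verify that control uptake starts out roughly straight.

Finally, plot the treated-to-control ratio against pulse length. If it starts low and climbs, and the chase is slower, both flows are inhibited. These timings rest on little evidence, so let your own curves settle them.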